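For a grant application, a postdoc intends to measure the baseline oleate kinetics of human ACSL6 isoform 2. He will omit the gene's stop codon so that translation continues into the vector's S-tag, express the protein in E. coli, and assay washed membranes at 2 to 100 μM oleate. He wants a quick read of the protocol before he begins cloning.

I would restore the stop codon and use an N-terminal hexahistidine tag. In E. coli membranes at 5 μM oleate, his planned fusion is around tenfold less active than that alternative. The loss might come from the tag's location or from the S-tag specifically. Because labs report differing results, and the N-tagged form is not proven native, he should assay untagged enzyme alongside it, comparing rates per enzyme after empty-vector subtraction. If the untagged enzyme is clearly active and the two agree, he can quote the tagged kinetics. Otherwise, he should base the application on untagged measurements.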